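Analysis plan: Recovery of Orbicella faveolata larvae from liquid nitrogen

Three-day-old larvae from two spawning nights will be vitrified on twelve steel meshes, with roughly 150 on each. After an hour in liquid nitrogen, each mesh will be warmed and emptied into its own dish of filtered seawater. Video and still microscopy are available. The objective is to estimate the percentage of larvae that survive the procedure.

Swimmer counts will be interpreted as survival only after a comparison of body volumes. Vitrified larvae can apparently separate into pieces with normal form and motion, which could inflate recovery in whole-larva terms roughly two- to threefold. The evidence is narrow, so we will check for this in our own material.

1. We will record the exact load, N, of every mesh before cooling. Each spawning night will supply age-matched untreated and cryoprotectant-only controls, since volume changes with development.

2. Dishes will be filmed 24 hours after warming, because larvae that move earlier may die overnight.

3. The count, S, will include only directional swimmers shaped like controls. Stationary, spinning and irregular bodies will be excluded even if their cilia beat.

4. We will photograph about 100 randomly selected swimmers per dish, controls included, or all of them if fewer remain. Each will sit in a shallow well in at most 1 µl of seawater, with the meniscus flattened. A stage micrometer will provide the scale.

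5. An ellipse fitted to each outline will give V = (4/3)πb²c, with b and c equal to half the major and minor axes.

6. The deciding comparison will be between treated and control volume histograms and medians. A strong reduction that is absent from the cryoprotectant-only group will be read as probable fragmentation. More bodies than were loaded would strengthen that reading, but fewer would not exclude it, since mortality can conceal splitting.

7. Every value of 100 × S/N will appear with its treated-to-control median volume ratio. Where sizes have shifted, it will be termed swimmer yield, an upper limit on whole-larva survival.

Two unvalidated analyses will be marked as exploratory. We will recount swimmers above the fifth percentile of control volume and vary that threshold, since natural size variation prevents a clean division. We will also estimate swimming tissue recovery as 100 × (S/N) × (mean swimmer volume/mean control volume). Whether small swimmers can settle will require a separate assay.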